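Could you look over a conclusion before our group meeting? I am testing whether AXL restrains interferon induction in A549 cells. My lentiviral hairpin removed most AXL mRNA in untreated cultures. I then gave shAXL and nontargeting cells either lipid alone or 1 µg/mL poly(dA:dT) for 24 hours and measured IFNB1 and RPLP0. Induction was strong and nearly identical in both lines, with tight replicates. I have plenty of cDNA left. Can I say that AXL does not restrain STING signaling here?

You need one more plate, measuring AXL in that leftover cDNA. A day of poly(dA:dT) can restore a silenced message without raising it in nontargeting cells. Your tight replicates could therefore be comparing lines with similar AXL levels. The evidence for this is narrow, so let the plate decide.

1. Run AXL and RPLP0 on all four groups, and take ΔCq = Cq_AXL − Cq_RPLP0.
2. Work out the fraction left, R = 2^−(ΔCq_shAXL − ΔCq_nontargeting), once for lipid and once for DNA. Test the hairpin-by-DNA interaction on ΔCq for AXL and IFNB1.
3. If R moves close to 1 with DNA, present the result as inconclusive. Repeat with an AXL knockout or acute inhibition, and see whether overexpression blunts IFNB1.
4. If R stays low, blot for AXL across the 24 hours. Sustained protein loss rules out rebound, and a lower DNA dose will help you check for saturation.

Leave STING out of the claim until you have used cGAMP or STING knockout cells, because poly(dA:dT) can signal through RIG-I too.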